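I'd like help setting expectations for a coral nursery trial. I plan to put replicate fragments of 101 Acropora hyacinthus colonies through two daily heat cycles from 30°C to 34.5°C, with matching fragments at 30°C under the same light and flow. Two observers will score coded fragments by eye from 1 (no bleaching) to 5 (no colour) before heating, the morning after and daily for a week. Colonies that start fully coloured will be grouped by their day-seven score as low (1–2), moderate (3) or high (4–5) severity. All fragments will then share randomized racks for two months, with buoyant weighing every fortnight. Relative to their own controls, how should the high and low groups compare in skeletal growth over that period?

Calcification in Acropora depends heavily on energy from its symbionts. Fragments still scoring 4 or 5 after a week have lost much of that supply, and rebuilding it usually takes weeks to months, which covers much of your trial. Those scoring 1 or 2 retain most of theirs. Scoring by eye is coarse, but coded fragments, two observers and a fully coloured starting point should separate these extremes well.

Could inherent growth differences obscure the comparison, for instance if heat-tolerant colonies naturally grow more slowly? That would matter for raw growth, but expressing each colony's heated growth relative to its own controls accounts for it. Randomized racks spread position effects across both groups, and two months is ample for buoyant weighing to detect growth in this fast-growing species.

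Calculate percentage mass gain for each fragment, then compare heated and control values within each colony. Some severely bleached fragments may die, so report survival alongside growth and use weights only from intervals when they were alive. Losing the worst affected would tend to narrow the measured gap.

Expect the high-severity group to show the clearly larger growth deficit, especially during the first two to four weeks, when some fragments may add almost no skeleton. The low-severity group should stay much closer to its controls. Growth rates may converge as colour returns, but the high group will probably still lag in cumulative relative gain at two months.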